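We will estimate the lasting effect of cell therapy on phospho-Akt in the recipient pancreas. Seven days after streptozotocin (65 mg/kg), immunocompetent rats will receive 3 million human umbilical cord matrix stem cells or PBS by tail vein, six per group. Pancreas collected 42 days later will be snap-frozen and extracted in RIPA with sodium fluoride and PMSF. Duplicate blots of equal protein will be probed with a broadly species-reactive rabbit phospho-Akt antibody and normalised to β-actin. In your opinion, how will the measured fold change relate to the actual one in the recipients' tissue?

A blot of whole pancreas pools protein from every cell present, and this antibody will recognise both human and rat phospho-Akt. Could the donor cells therefore supply some of the signal? They would need to make up an appreciable share of the tissue. A rat pancreas contains roughly several hundred million cells, so even the entire dose would amount to about 1% or less. Most cells given by tail vein lodge in the lungs, and an immunocompetent rat will clear nearly all of them well before day 42. Any survivors would be far too few to move the band.

Snap-freezing and the inhibitors help preserve the signal, and both groups receive the same handling. Normalising to β-actin gives the abundance of phospho-Akt, which is the quantity being sought.

With exposures in the linear range, the measured fold change should approximate the actual change in the rats' own pancreas, averaged over the organ, within ordinary blot and animal variation.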